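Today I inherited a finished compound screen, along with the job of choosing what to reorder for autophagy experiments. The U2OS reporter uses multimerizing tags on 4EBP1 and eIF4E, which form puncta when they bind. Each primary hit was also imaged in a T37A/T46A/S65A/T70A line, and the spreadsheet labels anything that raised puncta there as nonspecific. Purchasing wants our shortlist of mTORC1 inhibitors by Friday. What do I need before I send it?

The four-alanine mutant can still gain puncta when mTORC1 is inhibited in a multivalent reporter, probably through other phosphorylation sites. That spreadsheet filter may therefore have discarded the very compounds I want. My first move is to restore hits that raised puncta in both lines.

For a usable counter-screen, I need every serine and threonine in 4EBP1 changed to alanine. Replacing RAIP, residues 13–16, with alanines is a less well characterized alternative. I will accept either only if it scores equally high after about 12 hours of vehicle or 50 nM Torin1, counting cells with more than ten puncta at matched fluorescence. I also want nonbinding Y54A/L59A, because a saturated control could hide aggregation.

Other labs' findings are mixed, so the old mutant goes on that plate to show how much it responds here.

Cloning will not be done by Friday, but I can blot endogenous phospho-S6K and phospho-4EBP1 across the restored list. I need that anyway, since phosphatases also affect puncta. Those blots will decide the order, and untested compounds will remain candidates.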